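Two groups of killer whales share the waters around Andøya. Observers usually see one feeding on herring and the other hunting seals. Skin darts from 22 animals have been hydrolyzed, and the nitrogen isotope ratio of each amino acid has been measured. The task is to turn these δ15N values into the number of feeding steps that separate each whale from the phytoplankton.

The usual calculation divides the glutamic acid–phenylalanine gap, less 3.4‰, by 7.6‰ per step. In killer whales the gap grows more slowly, partly because phenylalanine apparently rises too, so about two steps go missing.

Consider proline instead, which is abundant in skin and may be less sensitive to diet quality. Baseline nitrogen shifts proline and phenylalanine together, so it cancels in their difference. Producers start that difference at 3.1 ± 1.7‰, and each transfer adds 4.5 ± 2.2‰. After TP − 1 transfers,

Pro − Phe = 3.1 + 4.5 × (TP − 1),

which rearranges to

**TP = 1 + (Pro − Phe − 3.1)/4.5.**

The uncertain constants contribute about 1.5 levels of error at TP 4. Much of this is shared within one population and tissue, so compare animals only there.

The derivation assumes constant enrichment. That serves plausibly for Norwegian killer whale skin, but findings elsewhere conflict and species can be misordered. First verify that known feeders fall near one plus their diet-weighted mean prey TP. To separate similar diets, cluster multi-amino-acid profiles, because neither TP nor threonine does so dependably.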